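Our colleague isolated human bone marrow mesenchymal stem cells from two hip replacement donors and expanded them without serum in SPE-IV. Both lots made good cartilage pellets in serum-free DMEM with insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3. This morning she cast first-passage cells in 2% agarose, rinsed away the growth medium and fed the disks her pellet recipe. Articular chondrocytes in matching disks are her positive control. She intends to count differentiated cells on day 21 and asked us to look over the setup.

Marrow stem cells expanded without serum can die in agarose by day 10 in the very medium that differentiates them as pellets. Chondrocytes survive those conditions, so her positive control could look excellent while her experimental disks fail. Loss of cell contact and anchorage is a possible cause, though unproven.

She should refeed today with her pellet recipe containing 5% SPE-IV, which is 2.5 mL in a final 50 mL, and keep it in every feed until day 21. This preserves viability while still allowing chondrogenesis. Albumin-containing ITS+ cannot be assumed to do the same, since the protective ingredient has not been identified. Feeds should be daily for three days, then every two to four days.

The dose is a starting point drawn from one laboratory's viability staining. She should therefore leave a few disks unsupplemented and compare both groups by live/dead staining around day 10. Those gels must be stained undigested, because releasing the cells may itself kill some. On day 21, she can score procollagen IIB among live cells.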